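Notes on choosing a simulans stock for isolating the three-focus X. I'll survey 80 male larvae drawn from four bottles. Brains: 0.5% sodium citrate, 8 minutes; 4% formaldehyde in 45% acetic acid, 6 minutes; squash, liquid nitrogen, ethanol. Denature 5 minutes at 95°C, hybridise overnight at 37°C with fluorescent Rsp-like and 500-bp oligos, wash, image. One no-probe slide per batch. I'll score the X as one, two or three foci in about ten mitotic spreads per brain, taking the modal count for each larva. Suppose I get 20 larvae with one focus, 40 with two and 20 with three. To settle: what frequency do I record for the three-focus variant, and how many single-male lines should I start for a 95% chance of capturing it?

A dividing neuroblast in a male larva carries one X, inherited from the mother. During eight minutes in citrate it swells and its sister chromatids may loosen, but its satellite blocks cannot change their number or order. Fixation then holds the chromosome in place through squashing and hybridisation, so the feature being scored survives the procedure.

Its appearance can still vary. Tight condensation may merge neighbouring foci, separated chromatids may double a spot, and weak hybridisation may hide one. To misclassify a larva, however, the same error must dominate about ten spreads. Occasional errors are removed by taking the mode, and counting positions along the chromosome avoids scoring sister spots twice. A uniformly poor preparation could mislead, but should reveal itself through weak signals or ambiguous counts. Nothing here suggests errors large enough to create a class of 20 larvae.

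The 20:40:20 ratio resembles a diploid genotype ratio, but these males are hemizygous. The two-focus larvae therefore represent their own X type and contribute no hidden three-focus copies.

Record the three-focus frequency as 20/80, or 25%, with a rough 95% interval of 16 to 36%. The chance of capturing it among n randomly chosen males is 1 − 0.75^n, which is 94.4% for ten and 95.8% for eleven. Start 11 productive single-male lines, or about 18 to cover the low end of the frequency estimate. Recover each founder's X through his daughters, or through his sons if he is crossed to attached-X females.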